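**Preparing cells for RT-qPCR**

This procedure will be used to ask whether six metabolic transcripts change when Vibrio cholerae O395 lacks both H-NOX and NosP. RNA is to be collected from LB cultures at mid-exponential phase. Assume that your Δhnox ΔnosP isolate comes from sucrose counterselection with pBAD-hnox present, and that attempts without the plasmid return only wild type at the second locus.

1. Cure the isolate through kanamycin-free LB transfers and pick drug-sensitive colonies from replica plates. Plasmid-free cells grow almost normally, whereas uninduced pBAD can still leak.
2. Compare whole genomes before and after curing, since checking only the targets would miss this mutant's unintended nadC deletion.
3. Check growth with nadC verifiably re-expressed, and measure your six transcripts in a nadC-only deletion, so that transporter effects aren't credited to the sensors.
4. Harvest the cured null, both single mutants and wild type without antibiotic or inducer, because additives can shift transcription.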